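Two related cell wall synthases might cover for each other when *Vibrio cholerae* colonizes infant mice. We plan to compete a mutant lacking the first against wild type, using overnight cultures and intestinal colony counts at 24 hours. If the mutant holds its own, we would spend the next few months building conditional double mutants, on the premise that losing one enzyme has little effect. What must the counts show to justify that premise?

Let the dose contain M mutant and W wild-type cells. Survival and multiplication in the mouse scale these by factors m and w. The competitive index is therefore

CI = (Mm/Ww) ÷ (M/W) = m/w.

Starting numbers cancel, but starting physiology does not, since m and w describe cells entering in a particular growth phase. There are thus two quantities, CI(stationary) and CI(exponential), and measuring one does not fix the other. For a *V. cholerae* envelope mutant in infant mice, the first can be close to 1 while the second is around 0.02. The premise requires both to be near 1, so each needs a group of animals.

Prepare one 1:1 mixture from overnight cultures diluted 1:1,000, and another from cultures at OD600 0.2 to 0.3 diluted 1:100. Measure M/W for each, give 50 μl per mouse, and calculate the indices at 24 hours. Summarize them by geometric mean and compare phases with a Mann-Whitney U test. A clearly smaller CI(exponential) shows that the single deletion already matters. Run both groups before committing those months to double mutants.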